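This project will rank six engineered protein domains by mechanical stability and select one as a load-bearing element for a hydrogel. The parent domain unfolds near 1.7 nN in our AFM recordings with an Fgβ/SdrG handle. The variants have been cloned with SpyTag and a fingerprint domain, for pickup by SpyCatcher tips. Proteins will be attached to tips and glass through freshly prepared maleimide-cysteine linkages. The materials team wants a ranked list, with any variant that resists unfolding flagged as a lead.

First establish that the new tethers can reach the force at which the parent unfolds. Run the parent in the SpyTag format and record its detachment forces before screening any variant.

The earlier force range cannot be assumed to carry over. Reversible pickup loads the same anchors repeatedly, which probably strengthens them through force-promoted hydrolysis of the succinimide ring. Covalent pickup breaks each tether on its first pull, while the anchors are still in the weaker, closed form. Tethers may therefore fail below 1.7 nN, and even a weakened variant could appear to resist unfolding.

The remaining work proceeds in this order.

1. We will list every link on the tip and glass, marking whether each maleimide adduct has been hydrolyzed or stretched. One untreated end can set the limit.

2. We will keep the present cantilevers and accept only single tethers showing the expected fingerprint.

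3. We will calculate loading rate as retraction speed multiplied by the slope of force against piezo displacement just before rupture. Detachment medians and upper percentiles will be compared at matched rates, because maxima rise with the number of traces.

4. We will repeat the parent run with both anchors hydrolyzed in mildly alkaline buffer after conjugation, checking that the proteins remain folded. This tests an explanation that has only indirect support. Higher forces implicate closed rings, while unchanged forces suggest incomplete hydrolysis or another weak link.

5. If the tethers still fall short, we will move the variants to Fgβ/SdrG or validate a different anchor chemistry at both ends.

6. We will rank variants by their unfolding forces once the tethers reliably outlast those events. A variant that never unfolds will be reported as stable only up to the forces its tethers reached. It will count as a lead only if those forces clearly exceed the parent's unfolding force.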